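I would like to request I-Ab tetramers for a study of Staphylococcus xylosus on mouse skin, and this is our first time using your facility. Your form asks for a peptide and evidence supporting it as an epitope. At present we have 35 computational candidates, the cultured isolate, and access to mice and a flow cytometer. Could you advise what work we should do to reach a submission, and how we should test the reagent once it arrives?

You need a reproducible CD4 response to one naturally processed peptide. I'd immunize with peptides and recall with bacteria, since screening colonized mice can miss rare responders.

Check C57BL/6 mice for resident S. xylosus. Inject pools of about nine peptides subcutaneously (100 µg each, with 25 µg LPS in incomplete Freund's adjuvant). On day 12, restimulate draining node and spleen cells separately with three-peptide subpools, titrated killed isolate and medium. Stain for IFN-γ and IL-17A after five hours with brefeldin, giving bacteria an overnight head start.

Retest hits singly in new mice, requiring peptide and bacterial responses above adjuvant-only controls, removed by MHC II blockade. Submit those data with predicted binding cores, ideally for two peptides since tetramers can fail. Request PE and APC versions plus an irrelevant control.

On arrival, test whether colonization primes these cells. Apply your isolate to skin every other day for four doses, harvesting skin and draining nodes around day 14. Titrate around 10 nM for one hour at room temperature. Look for double-positive CD44-high CD4 cells, largely absent with control tetramer or uncolonized mice, and minimal CD8 staining. If they are scarce, enrich magnetically.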